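Competition assays measure how much labelled antibody fragment binds its receptor, by counting what excess unlabelled fragment displaces. Attach a cell-penetrating peptide, however, and the competitor can also displace label from cells nominally lacking the receptor, possibly by disrupting nonspecific contacts. The receptor gets too much credit.

Airway physiologists use the drug S0859 to block bicarbonate uptake, then watch the current across a cell layer fall. But the drug also briefly raises that current, probably by opening chloride channels, so early inhibition looks too weak. In both cases, two actions are booked under one name.

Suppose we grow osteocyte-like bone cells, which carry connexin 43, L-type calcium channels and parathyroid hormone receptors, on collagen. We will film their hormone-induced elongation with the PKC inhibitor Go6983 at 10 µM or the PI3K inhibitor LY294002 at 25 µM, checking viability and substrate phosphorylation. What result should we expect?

Here too, everything a drug does will be credited to its label, although anything else it touches can move the measurement. Elongation corresponds to the binding or current, and the likely second process is calcium entry, since both drugs reportedly affect L-type channels. Expect both to block elongation, apparently revealing two required kinases where there is probably one shared side effect.

Replicates, healthy cells and reduced phosphorylation cannot expose this, because a drug can inhibit its kinase while stopping elongation elsewhere. Before assigning either kinase, try unrelated inhibitors, such as wortmannin at up to 1 µM for PI3K, replenished and verified by phospho-Akt. Ask whether the PKC activator PMA elongates cells alone, and block the channels directly with nifedipine and, separately, diltiazem. Call a kinase required only when independent perturbations agree.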